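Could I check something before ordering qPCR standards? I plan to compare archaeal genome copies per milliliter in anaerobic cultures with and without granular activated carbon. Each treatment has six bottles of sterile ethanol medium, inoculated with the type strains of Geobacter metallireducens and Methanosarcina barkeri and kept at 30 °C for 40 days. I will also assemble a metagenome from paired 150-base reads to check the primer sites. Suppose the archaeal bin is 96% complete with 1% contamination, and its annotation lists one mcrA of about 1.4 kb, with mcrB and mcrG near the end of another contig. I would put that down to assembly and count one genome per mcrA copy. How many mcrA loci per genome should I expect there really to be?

My starting expectation is one, because Methanosarcina barkeri encodes methyl-coenzyme M reductase in a single mcrBDCGA operon. I still want to see whether anything here could overturn that.

Could there be a second isoenzyme? Many Methanobacteriales and Methanococcales carry mrtA, which mcrA primers can also amplify, but Methanosarcina lacks that system. In an undefined enrichment I would worry about which methanogen had grown. Here, sterile medium and named type strains give me little reason to, and Geobacter contributes no mcrA.

Could the separate contigs represent two operons? I would then look for duplicated subunit genes, whereas the annotation described gives complementary pieces of one set. Since mcrG lies immediately upstream of mcrA, a break around there would leave mcrB and mcrG near one contig end and mcrA on another contig. A full McrA has about 570 residues, and 570 times 3 gives 1,710 bases, so a 1.4 kb gene also fits truncation at that break.

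Could the assembly have collapsed or missed a copy? Short reads can merge near-identical repeats, and 96% completeness cannot exclude a missing gene. That would matter for an unknown organism, but my count rests on the established genome of this species, with the bin merely agreeing.

Finally, I consider polyploidy. Methanosarcina can carry several chromosomes per cell, and that number might differ with activated carbon. Each chromosome still carries one mcrA, however, and the stated quantity is genome copies per milliliter, so the conversion holds.

I expect one mcrA locus per genome, with high confidence. I would attribute the split to assembly and order the standards as planned.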